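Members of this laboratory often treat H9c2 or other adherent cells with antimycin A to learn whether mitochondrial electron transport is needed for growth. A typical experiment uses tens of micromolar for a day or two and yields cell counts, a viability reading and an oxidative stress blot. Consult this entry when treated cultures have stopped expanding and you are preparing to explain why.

The usual practice is to repeat the treatment from the open vial and confirm oxidative stress, but an arrest peculiar to that vial passes both checks. Antimycin comes from fermentation, and its lots can differ in effect even at saturating doses.

1. Obtain about three lots from at least two vendors, and log their numbers. This matters most, because one lot cannot expose its own oddities.
2. Run them together with vehicle at several doses in the same serum, so that day and medium cannot masquerade as lot effects.
3. Measure oxygen consumption early and late, since a weak lot might spare growth simply by failing to inhibit.
4. Measure BrdU uptake and report log2(final nuclei/starting nuclei) against vehicle lot by lot, because an average conceals disagreement.
5. Credit complex III only when all inhibiting lots arrest the cells, preferably with myxothiazol agreeing. Division during continuous blockade shows that blockade is not enough.
6. Save old material and pilot each replacement against it. Seed sparsely enough for normal growth, because the arrest may disappear.

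The evidence is limited to H9c2, so test other lines without presuming that they tolerate the drug.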